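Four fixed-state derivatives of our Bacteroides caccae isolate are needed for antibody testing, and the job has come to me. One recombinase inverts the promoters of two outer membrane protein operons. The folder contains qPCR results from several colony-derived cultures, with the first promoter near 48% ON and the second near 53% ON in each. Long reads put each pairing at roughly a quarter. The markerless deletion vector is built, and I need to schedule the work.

Deleting the recombinase will preserve whatever each cell has at that moment. That causes trouble when one arrangement dominates the culture, because nearly all the mutants then match. In that case I would restore the enzyme temporarily on a plasmid and cure it to collect new combinations.

Here all four pairings are already common, even in cultures grown from single colonies. Ordinary independent deletions should provide the set, so I will go ahead with those.

At a frequency of 0.25, finding a particular combination with 95% probability takes ln(0.05)/ln(0.75), or about 11 independent deletants. About 16 give similar confidence of finding all four. I will aim for two dozen confirmed deletants, drawn from separate integrants and separate counterselection cultures so that I am not just typing siblings.

I will type both promoters by PCR, restreak, and save independent isolates of each combination. After confirming the deletion and checking that the orientations hold through passage, I will sequence the switches and measure both transcripts in each strain. The panel can then go for antibody testing.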